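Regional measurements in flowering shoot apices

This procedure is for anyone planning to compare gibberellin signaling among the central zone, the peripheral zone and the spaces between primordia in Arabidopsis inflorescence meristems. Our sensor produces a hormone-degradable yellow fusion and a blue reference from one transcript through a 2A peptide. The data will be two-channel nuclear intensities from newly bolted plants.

1. Grow a degron-free control with the same promoter, fluorophores and linker, and both proteins nuclear. One such reporter has an unexplained low ratio at the center, which could pass for signaling if the sensor shares it.

2. Verify expression in the generation being imaged. Do not depend solely on a hormone-insensitive degron line, as one has reportedly been silenced in the meristem.

3. Image and process both lines alike, take nuclear ratios from one layer, and align the centers, so that positions are comparable.

4. Divide each image's ratios by their mean and compare maps. This matches scales but preserves any dip. Sensor-by-control division is unvalidated.

5. Confirm that gibberellin lowers only the sensor's ratio, to show that the response needs the degron.

6. Accept the sensor's reading where the control is flat, as with high signaling between primordia. Also accept weaker signaling at the center than there, because the bias could only narrow that gap.

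7. Elsewhere, if the control dips or is missing, require independent support before recording signaling as high. FRET alone is insufficient because it measures concentration, and degradation also needs receptors.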